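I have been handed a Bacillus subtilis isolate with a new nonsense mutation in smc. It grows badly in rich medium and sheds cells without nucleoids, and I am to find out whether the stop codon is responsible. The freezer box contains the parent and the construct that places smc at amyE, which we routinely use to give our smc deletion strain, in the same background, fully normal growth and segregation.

Can I trust an added copy here? I would hesitate with parB in Pseudomonas aeruginosa, where an integrated copy can give normal-looking ParA and ParB bands and still leave segregation faulty, probably through imbalance or timing. For that gene I would plan on repairing the native locus.

But our amyE construct already rescues a complete deletion in this background. Its position and output are evidently good enough, so ordinary complementation will answer my question.

I will introduce the construct and an empty cassette separately into both isolate and parent, working under conditions the mutant tolerates, and verify them by PCR. Then I will grow all four in the same rich medium, measure doubling times and stain exponential cells with DAPI. The complemented deletion can serve as my positive control. About 1,000 cells should reveal the defect, though I want at least 5,000 before calling rescue complete.

If only the smc cassette restores the isolate, I will blame the stop codon. Otherwise I will consider another mutation or interference from the truncated protein.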